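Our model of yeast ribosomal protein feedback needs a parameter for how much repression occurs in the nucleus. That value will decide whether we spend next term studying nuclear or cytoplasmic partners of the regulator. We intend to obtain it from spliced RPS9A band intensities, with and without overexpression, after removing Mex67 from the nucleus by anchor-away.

Let the control contain C units of spliced RNA, and let fractional repression be r. The lanes differ by rC, which is measurable only above the noise, e. You therefore need C well above e/r. Exosome degradation of trapped RNA can collapse C, falsely suggesting cytoplasmic action. So add rrp6Δ to the export block, and harvest after old RNA clears, while C is still large. Then estimate r = 1 − overexpression/control from normalised signals. Reports from different labs conflict, and applying this to anchor-away is an inference, so check that the deletion raises C before fitting.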